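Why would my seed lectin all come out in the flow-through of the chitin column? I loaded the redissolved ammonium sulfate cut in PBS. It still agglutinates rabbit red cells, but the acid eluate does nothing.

My best bet is that your lectin doesn't bind chitin. Many seed lectins prefer galactose, mannose or complex glycans, and rabbit cells are agglutinated by all sorts. Even some GlcNAc binders hold poorly to the insoluble polymer.

Before running another column, do a sugar inhibition test on the flow-through. Dilute it to four agglutinating units and preincubate for 30 minutes with serial dilutions of GlcNAc, galactose, lactose, GalNAc and methyl mannoside, starting at 100 mM. Include chitin oligosaccharides at a few millimolar and fetuin at 1 mg/mL. Then use the matching resin, such as lactose or mannose agarose, and elute with 0.2 M sugar. If only fetuin inhibits, try fetuin agarose with acid elution.

If the chitin oligosaccharides inhibit, suspect overloading or too little contact time. Tumble a small, diluted sample with excess washed chitin for two hours in the cold, spin, and compare its titre with an equally diluted control. A large drop means you need more chitin or batch loading. If nothing changes, test the chitin with WGA. Failure to bind that points to bad resin, while success suggests your lectin needs a more accessible ligand, such as ovomucoid agarose.

It's also possible that some lectin bound and was either killed by the acid or never came off. Compare titre times volume for the load and flow-through, since a positive well alone can hide a large loss. If activity is missing, collect acid fractions straight into a tenth volume of 1 M Tris, pH 8.5, and check that they're neutral before assaying, or elute with chitin oligosaccharides and dialyse them away.

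Dialyse the cut before your next attempt, as leftover seed sugars can compete for binding. Keep the flow-through, too. If no affinity resin suits, you can take it through ion exchange and gel filtration, following the activity with your rabbit cells.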